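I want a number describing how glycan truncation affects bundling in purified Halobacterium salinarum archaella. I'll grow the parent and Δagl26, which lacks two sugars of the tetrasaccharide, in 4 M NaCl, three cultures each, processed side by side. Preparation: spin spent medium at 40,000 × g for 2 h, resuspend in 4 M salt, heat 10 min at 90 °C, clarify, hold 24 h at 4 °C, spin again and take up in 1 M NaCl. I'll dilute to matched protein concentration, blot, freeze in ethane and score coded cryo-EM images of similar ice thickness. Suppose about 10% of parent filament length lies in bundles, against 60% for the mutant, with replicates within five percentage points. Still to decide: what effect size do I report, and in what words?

The filaments are grown in 4 M NaCl but imaged in 1 M, which makes cryo-EM contrast workable. Could that drop in salt undermine the comparison? Their surfaces are acidic, but charge is already screened within roughly 0.3 nm at 1 M, so dilution introduces no long-range repulsion. The absolute bundled fractions might differ at 4 M, but my question concerns purified filaments, and both strains share the same buffer, heating and pelleting. A difference in how they associate after identical handling is the property I set out to measure.

Matched protein concentration, similar ice and coded scoring make the comparison fair. The gap is also about ten times the replicate spread, so I can report it directly.

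The main effect size will be the absolute difference of 50 percentage points, with the sixfold ratio alongside it. The ratio is less precise because a few points of error matter more in a denominator of 10%. I will show all six culture values and calculate the confidence interval with three cultures per strain as the replicates.

The wording will be: "Glycan truncation by deletion of agl26 increased the fraction of purified archaellar filament length in bundles from about 10% to about 60%, a rise of 50 percentage points, or roughly sixfold (cryo-EM in 1 M NaCl at matched protein concentration, three independent cultures per strain)."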